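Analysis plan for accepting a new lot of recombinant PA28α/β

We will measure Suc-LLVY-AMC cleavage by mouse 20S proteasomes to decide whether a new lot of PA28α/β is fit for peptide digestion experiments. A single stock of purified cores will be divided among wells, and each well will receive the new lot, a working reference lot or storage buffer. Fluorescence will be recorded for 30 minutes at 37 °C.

**Rationale.** Cleavage is a poor guide when it is used to infer which proteins a macrophage gradient fraction contains. There, PA28 loss leaves the signal nearly intact, and the effect of LMP7 loss is not uniform across labs and preparations, so blots and in-house knockout comparisons are needed. In this study, every reaction contains the same purified cores, and only the added activator varies. PA28 strongly stimulates such cores, so the usual rate comparison answers our question.

**Procedure and analysis.**

1. We will hold core concentration, buffer composition and volume constant, with 100 μM substrate. SDS will be omitted because it can activate cores by itself.
2. Both lots will be tested over the same concentration series in triplicate wells, with equal preincubation times.
3. Substrate-only wells will measure background. Wells containing each lot and substrate without cores will reveal any contaminating peptidase.
4. We will fit a slope to the early, linear part of each trace and subtract the slope of the matching core-free blank.
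5. Fold stimulation will be calculated as the corrected rate with PA28 divided by the corrected rate with storage buffer.
6. The assay will be repeated on three days with fresh dilutions. Wells will be averaged within each day, and we will report the mean and spread across days.

**Decision.** A run will count as valid if the reference lot stimulates the cores as it normally does. We will set the allowable difference between lots beforehand, using the reference lot's day-to-day variation. The new lot will be accepted on activity alone if it produces reproducible, concentration-dependent stimulation within that margin and negligible cleavage without cores.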